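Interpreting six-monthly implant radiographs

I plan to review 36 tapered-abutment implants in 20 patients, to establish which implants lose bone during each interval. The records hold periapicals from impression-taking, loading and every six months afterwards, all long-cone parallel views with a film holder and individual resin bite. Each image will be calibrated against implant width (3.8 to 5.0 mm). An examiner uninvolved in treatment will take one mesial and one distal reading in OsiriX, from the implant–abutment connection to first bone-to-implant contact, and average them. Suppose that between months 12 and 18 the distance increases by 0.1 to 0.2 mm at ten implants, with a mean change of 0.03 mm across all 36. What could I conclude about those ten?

I need to compare 0.1 to 0.2 mm with how much the reading would move if the bone stayed still. The holder and resin bite limit angulation changes, and calibration handles magnification. Even a 2% scaling error on a 1 mm distance is only 0.02 mm.

Locating first bone-to-implant contact worries me more. That edge is indistinct, and even an independent examiner might have a standard deviation of roughly 0.1 to 0.2 mm per reading. Averaging mesial and distal readings reduces this, but subtracting two visits restores it. Taking 0.15 mm, an individual change must exceed about 0.3 mm to be convincing.

With that noise and no true change, I would expect about a quarter of the implants, or nine of 36, to show an increase of at least 0.1 mm. That is close to the ten observed. The mean of 0.03 mm also fits little or no overall loss.

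I could not conclude that those ten lost bone, although small real losses remain possible. I would have the radiographs reread, calculate the smallest detectable change as 2.77 times the within-image standard deviation of the averaged measurement, and treat that as a minimum because rereading omits repositioning error. I would identify individual loss only when it exceeds that threshold, over one interval or cumulatively, and persists on later films.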